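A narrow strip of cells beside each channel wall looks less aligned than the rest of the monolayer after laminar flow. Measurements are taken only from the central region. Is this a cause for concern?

No, that's expected in a rectangular channel. The side walls slow the fluid beside them, so shear on the floor falls toward zero at each corner, and cells there get a weaker cue to align. In a wide, shallow channel, the affected strip extends roughly one channel height from each wall, so about 0.4 mm in a channel 0.4 mm tall.

Measuring the center is the right approach, since that's where your calculated shear applies. Keep a fixed margin of at least one channel height, stay clear of the inlet and outlet, and state the exclusion in your methods.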